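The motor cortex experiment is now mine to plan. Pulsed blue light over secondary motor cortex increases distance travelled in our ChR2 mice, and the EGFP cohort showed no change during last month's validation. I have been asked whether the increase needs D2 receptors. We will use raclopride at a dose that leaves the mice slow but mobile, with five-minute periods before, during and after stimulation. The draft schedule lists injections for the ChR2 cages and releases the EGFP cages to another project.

I have to keep those EGFP cages. Last month tells me how they respond to light without a drug, and raclopride can change that response. If my ChR2 mice perk up during illumination, I must know whether equally drugged mice lacking the opsin do so too. Otherwise I could report a blocked effect as resistant. Comparing with the off periods will not help, since both explanations predict a rise when the laser starts.

So I need four conditions, with each group receiving vehicle and raclopride. Every mouse can have both injections in counterbalanced order, with a washout between them. I will match the off, on, off timing, the power and the amount of previous laser exposure.

My session score, Δ, will be distance per minute in the light minus distance per minute at baseline. I will leave it in those units, because a few steps from a nearly motionless mouse make an enormous percentage.

First I will compare EGFP scores under drug and vehicle, without pooling, which could hide the response. Next I will calculate S = mean Δ(ChR2) − mean Δ(EGFP) and its confidence interval within each treatment. Attenuation is S(raclopride) − S(vehicle), tested as the group × drug × phase interaction. Pilot variability for that contrast will set my group sizes.

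I will write that the effect survives only if S(raclopride) is reliably above zero. If both cohorts speed up and the interval is wide, the question stays open. If I cannot get drugged controls, I can report a rise only with the caveat that it may be a nonspecific light response.

I will also cover the fibre connections and try to fit in drugged, laser-off sessions to check drift. Perhaps flashes stir a sedated mouse, but neither that explanation nor the covering has been tested. The evidence is too narrow to predict the artefact's size on our rig, so the EGFP mice will have to tell me.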